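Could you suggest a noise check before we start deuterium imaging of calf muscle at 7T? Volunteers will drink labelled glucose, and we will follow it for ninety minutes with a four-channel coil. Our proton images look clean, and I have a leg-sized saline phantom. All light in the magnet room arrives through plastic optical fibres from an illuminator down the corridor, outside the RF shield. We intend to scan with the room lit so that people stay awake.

Keep the room lit and do an ordinary noise check.

Lighting can disturb deuterium scans when its drivers, power supplies or wiring bring interference at about 46 MHz inside the shield. Those electronics may stay energised after the lamps are switched off, so a conventionally lit room needs a reference recorded with its lighting breaker off. Your illuminator is outside the shield, and plastic fibres carry no current into the room. There is no lighting circuit in there to isolate.

1. Load the coil with your phantom and close the RF door.
2. Record deuterium noise without transmitting, using the gain and bandwidth planned for volunteers.
3. Repeat the recording a few times to check for drift.
4. Inspect each channel's standard deviation and spectrum, and calculate the covariance between channels.
5. Save these as your baseline, and compare a brief noise scan with them at each visit, allowing for differences in loading.

If excess noise appears, examine the door seal and any powered equipment brought into the room.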